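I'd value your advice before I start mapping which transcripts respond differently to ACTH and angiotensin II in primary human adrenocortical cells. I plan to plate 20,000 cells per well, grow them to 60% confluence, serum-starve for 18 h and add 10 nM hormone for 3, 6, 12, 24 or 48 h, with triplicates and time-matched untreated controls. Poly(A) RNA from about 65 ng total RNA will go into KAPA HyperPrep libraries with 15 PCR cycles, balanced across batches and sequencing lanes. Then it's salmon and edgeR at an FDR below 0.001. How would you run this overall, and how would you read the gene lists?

Sequencing counts reflect each transcript's share of the amplified poly(A) pool, so capture efficiency, GC content and PCR all contribute. Could these create an apparent hormone difference in a gene such as the cholesterol transporter NPC1? Sequence-dependent biases act on the same transcript in both arms and largely cancel. A false twofold difference would require a comparable bias that consistently tracked treatment, which is unlikely with balanced batches and lanes. About 65 ng with 15 cycles is a reasonable preparation, with sampling noise mainly affecting scarce transcripts.

Strong induction of abundant steroidogenic transcripts could also depress every other gene's share. TMM normalization handles this unless much of the transcriptome moves in one direction, which is unlikely here.

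If the hormones acted identically, their direct comparison would yield almost no genes at this FDR. Their separate lists against controls would still differ, however, because borderline genes fall on either side of the cutoff. Appearing on only one list therefore does not establish specificity.

The design can run as planned. Import salmon estimates through tximport, filter low counts, normalize, and fit treatment-by-time groups in edgeR, including batch and, where applicable, donor. At each time, test each hormone against its matched control and ACTH directly against angiotensin II. Classify genes as shared, hormone-preferential or different in timing, using STAR and CYP17A1 for ACTH and early NR4A induction and CYP11B2 for angiotensin II as response checks. Significant direct contrasts, including NPC1 if it appears, are best read as real differences in transcript abundance at 10 nM in these cultures.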